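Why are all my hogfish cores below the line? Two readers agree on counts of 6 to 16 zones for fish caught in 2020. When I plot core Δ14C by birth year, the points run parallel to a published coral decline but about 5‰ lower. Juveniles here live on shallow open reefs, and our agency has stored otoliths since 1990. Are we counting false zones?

**Best answer:** Most people would first subtract a couple of years from every fish, which slides the points onto the coral line. That could spoil correct ages. A coral can read several per mil above local fish, even beside a river and with an excellent fit, and properly aged cores then plot just as yours do.

Forcing a match gives an age error of approximately −(coral Δ14C − local known-age Δ14C) / |slope|. If your whole gap belongs to the coral and the decline is 2.3‰ a year, you would make every fish about two years too young. You need independently dated otolith material to separate the explanations.

1. Pull 25 to 30 specimens from storage, covering three decades and several reefs that represent the nursery water. Analyse whole age-0 otoliths and adult edges, taking the outer 0.2 mm or so from the ridges flanking the sulcus.
2. Work back from capture to each sample's formation midpoint. Regress Δ14C on those dates and draw 95% prediction intervals.
3. Overlay the coral for the years in common and compare both slope and level. This shows how much of your gap comes from the reference. Also read why and in which years the colony was sampled.
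4. If your stored material is another species, verify that known-age hogfish juveniles land within the intervals.
5. Confirm that each core was isolated by milling and cleaning a surrounding channel. Its date should be capture year − zones + spawning time as a year fraction + half the years of growth sampled. Birth year alone plots it too early.
6. Compute the sum of squared residuals from the otolith line with ages unchanged and shifted by ±1, ±2 and ±3 years.

If zero wins, keep your counts. A best fit after subtracting years points to overcounting, and one after adding years points to undercounting. Adjacent shifts may be too close to settle a single year. This reading depends on your reef nurseries being known, because estuarine, deep or upwelled water can also lower cores.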